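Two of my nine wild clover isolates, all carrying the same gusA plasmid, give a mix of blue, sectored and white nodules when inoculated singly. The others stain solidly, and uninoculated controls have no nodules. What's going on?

Those two isolates are most likely losing the plasmid, since there's no antibiotic selection in the plant. Early loss gives white nodules, and loss as the bacteria multiply within a nodule gives sectors. Wild isolates differ in how well they maintain a vector, sometimes because a native plasmid is incompatible with it. Some lose even vectors stabilised with RK2 par genes, such as pJP2, while growing normally.

I'd check in this order:

1. Test the inoculum, because untagged cells carried over from the mating could give a similar mixture. Plate without antibiotic and patch 100 colonies onto selective X-Gluc plates. If any fail, repurify through two rounds of single colonies.
2. Grow a purified blue colony for about 20 generations without selection and patch again, alongside a solidly staining isolate. A falling resistant fraction confirms instability, though the rate on plants may differ.
3. Reisolate without antibiotic from fresh, surface-sterilised nodules, staining one half and crushing the other. Sensitive colonies from white nodules indicate loss. Resistant but white colonies suggest a damaged gusA, while resistant blue ones point to poor staining or senescence.

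The best fix is a chromosomal marker, using mini-Tn7 or a mini-Tn5 gusA transposon, checked against the parent for normal nodulation. If your vector lacks par, switching to one with it is quicker, but measure retention in both isolates on plants before relying on it.

Until then, don't score white nodules or antibiotic-sensitive colonies as belonging to a competitor, as you'd underestimate these two isolates. Strain-specific PCR or ERIC fingerprinting can rescue an experiment already running.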